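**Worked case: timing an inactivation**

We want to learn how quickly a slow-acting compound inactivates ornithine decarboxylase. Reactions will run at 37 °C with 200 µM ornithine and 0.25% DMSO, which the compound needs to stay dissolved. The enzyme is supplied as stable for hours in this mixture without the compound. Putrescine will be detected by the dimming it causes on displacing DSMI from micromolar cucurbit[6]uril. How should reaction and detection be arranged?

The obvious worry, that the enzyme will decay by itself and mimic inactivation, is answered by its stability in this mixture.

Less obvious is that a helper substance will outnumber the detecting molecules by thousands to one. In such numbers, marginal interactions become major ones, and tolerance by one component says nothing about the others. Strong phosphate buffer, for example, can be harmless to a bacterial culture alone yet worsen its inhibition by organic acids, possibly by raising ionic strength.

Here the helper is 35 mM DMSO, and the vulnerable component is the reporter. Mixed into the reaction, it would retain under a fifth of its signal. The gradual levelling that marks inactivation could be lost in noise, and the rate misjudged.

DMSO competes with DSMI for cucurbit[6]uril, halving fluorescence at about 0.056%, and a vehicle control cannot give back the lost range. Run the reaction without reporter, therefore, and dilute timed aliquots fiftyfold into it, bringing DMSO to 0.005%. Read each promptly. Complete conversion would now give only 4 µM putrescine, and early samples much less, so use standards with matched ornithine and solvent to choose the enzyme amount and sampling times. Then fit product against time.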